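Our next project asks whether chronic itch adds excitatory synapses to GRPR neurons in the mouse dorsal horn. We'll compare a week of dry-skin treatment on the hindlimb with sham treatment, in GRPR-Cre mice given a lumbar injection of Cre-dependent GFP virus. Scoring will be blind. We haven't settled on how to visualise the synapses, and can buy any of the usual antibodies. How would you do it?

Since you want a change in number within one cell type, start by asking how well each candidate label detects its target in those particular cells. A generally dependable marker can sit near the detection limit in one population. Objects that merely brighten then appear to be new, while new ones that stay dim are never counted.

The usual antibody would be against Homer, and it leaves you open to both mistakes. On GRPR neurons, many excitatory synapses stain very faintly, although those around them stain well and Homer1 mRNA is undiminished. We don't know why, so you can't assume that the missed share would be equal in your two groups.

As you are injecting anyway, add a Cre-dependent PSD95-tagRFP vector. Use about 5 × 10⁹ genome copies with 2.6 × 10⁸ of the GFP vector in 300 nl, delivered 400 µm lateral and 300 µm deep at 30–40 nl/min. Time the skin treatment so that both groups are perfused about 18 days after surgery. Extra PSD95 can itself affect synapse number, so compare spine density with fill-only animals under each treatment. For your main measure, count red puncta per length of dendrite, including spines and shafts, wherever both constructs are expressed.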